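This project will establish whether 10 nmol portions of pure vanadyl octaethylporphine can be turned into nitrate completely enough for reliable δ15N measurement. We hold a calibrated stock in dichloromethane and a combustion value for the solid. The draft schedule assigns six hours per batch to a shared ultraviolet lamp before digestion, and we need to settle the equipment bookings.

The primary procedure will omit irradiation. Dried portions will be autoclaved (120°C, 55 minutes) in 1 mL of 0.05 M K2S2O8 in 0.5 M NaOH. We expect nearly 40 nmol of nitrate after blank subtraction. Low yields from less alkaline recipes will not guide planning, because they probably reflect insufficient base rather than insolubility. Any shortfall will therefore prompt a hydroxide check first. Since supporting evidence is limited, we will book the lamp for one set of paired splits and release it if yields and δ15N match with and without exposure.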